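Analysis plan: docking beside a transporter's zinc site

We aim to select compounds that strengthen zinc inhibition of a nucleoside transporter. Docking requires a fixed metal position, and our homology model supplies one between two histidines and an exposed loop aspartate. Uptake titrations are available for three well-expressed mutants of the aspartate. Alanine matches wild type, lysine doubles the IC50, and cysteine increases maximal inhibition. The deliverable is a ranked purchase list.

Ranking will wait until the pocket has been checked. The alanine result casts doubt on the aspartate contact without excluding it. Lysine and cysteine cannot restore confidence, because both can change inhibition from positions outside a zinc site. Accepting them could mean docking into a misplaced loop.

We will rebuild the loop without imposed zinc bonds, mutate alternative ligands, and seek a zinc-bound structure. Because experience differs among laboratories, we will check each candidate's distance to zinc against its mutant's behaviour. Any ranking that still assumes the aspartate contact will be marked provisional.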